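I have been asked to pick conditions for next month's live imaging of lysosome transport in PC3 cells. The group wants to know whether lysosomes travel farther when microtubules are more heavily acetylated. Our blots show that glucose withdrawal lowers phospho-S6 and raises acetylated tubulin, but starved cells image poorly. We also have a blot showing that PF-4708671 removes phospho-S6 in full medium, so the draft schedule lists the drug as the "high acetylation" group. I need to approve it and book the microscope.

The whole schedule rests on that label, and nobody has measured acetylation under the drug. All we know is that both treatments silence S6K1. What else do they do to it?

I should compare amount, activity, phosphorylation and location. Both should leave the protein present and inactive. However, starvation suppresses mTORC1, so Thr389 loses its phosphate, whereas PF-4708671 drives Thr389 phosphorylation up, a state reported to favor the nucleus. If dephosphorylated S6K1 in the cytoplasm supports acetylation, the drug removes the useful form. I therefore expect our "high" group to have less acetylated tubulin than vehicle. We could read the transport result backwards.

Before booking, I will do the following.

1. I will treat cells with several doses for about three hours, and with about 10 µM for several durations. Each gets matched vehicle, and glucose withdrawal gets its own dishes.
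2. I will probe each lysate for phospho-Thr389, S6K1, phospho-S6, S6, acetylated tubulin and α-tubulin. Phospho-S6 will tell me whether the drug worked.
3. I will divide acetylated by total tubulin, then divide that by the vehicle ratio. I have no standard effect size to borrow.
4. I will look for Thr389 phosphorylation rising as phospho-S6 and acetylation fall. Starvation should lower both phosphorylation signals and raise acetylation.
5. I will compare with S6K1 knockdown and re-expression, remembering that S6K2 may compensate. The drug should resemble knockdown.

The evidence for the drug's effect is narrow, so this pilot is worth the delay. It will not settle the mechanism, since a need for catalysis or another target could also explain a fall. That would take drug treatment of S6K1-deficient cells, fractionation, and rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants.

For now, I am relabeling the drug group "expected low acetylation" and asking for a separately validated way to raise it.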